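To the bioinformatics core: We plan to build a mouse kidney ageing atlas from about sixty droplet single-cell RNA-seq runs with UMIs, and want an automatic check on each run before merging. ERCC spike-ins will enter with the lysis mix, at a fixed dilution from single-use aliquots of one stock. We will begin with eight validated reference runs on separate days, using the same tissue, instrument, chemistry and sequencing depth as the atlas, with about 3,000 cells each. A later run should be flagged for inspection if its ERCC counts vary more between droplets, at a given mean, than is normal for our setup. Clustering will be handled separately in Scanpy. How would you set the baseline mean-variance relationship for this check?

With UMIs and a fixed spike-in concentration, my starting expectation is Poisson sampling, in which variance equals the mean. UMIs remove most amplification noise, but droplets still differ in volume, bead quality and capture efficiency. Those differences should add variance that grows roughly with the square of the mean, so a pure Poisson baseline would probably flag healthy runs.

The question is what is normal for this setup, and eight validated runs on separate days measure that directly. They match the atlas in tissue, chemistry, instrument and depth, so I see little reason to expect a systematic mismatch. Single-use aliquots from one stock limit drift from thawing and lot changes. About 3,000 cells per run should give stable estimates for all but the rarest ERCC species.

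Kidney cell types differ greatly in RNA content, which would matter if I normalized spike-ins by total cellular counts. Raw ERCC counts avoid importing that variation. Fitting endogenous genes would likewise mix in biology, including ageing, while refitting the baseline within each new run would absorb the very excess I want to detect.

I would therefore fit a negative binomial curve, with variance equal to the mean plus a dispersion term times the mean squared, to raw ERCC UMI counts from consistently called cell-containing droplets in the references. I would weight the runs equally, use a fixed set of reliably detected species and freeze the curve. Each later run would be scored by its median log ratio of observed to expected variance, and flagged above a one-sided 99 percent prediction limit. My one precaution would be to derive that limit by scoring each reference against the other seven, so it reflects variation between days. I am confident in this baseline, though eight runs make the exact false alarm rate only approximate, which is acceptable for prompting inspection.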